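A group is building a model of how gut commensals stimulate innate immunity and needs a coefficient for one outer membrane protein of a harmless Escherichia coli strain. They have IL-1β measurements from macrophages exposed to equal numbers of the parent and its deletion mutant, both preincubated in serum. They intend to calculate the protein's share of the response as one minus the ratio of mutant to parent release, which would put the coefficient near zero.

Begin with how a reading arises. Let N be the bacteria added, u the fraction ingested, and a the release per ingested bacterium. In the simplest case, release is R = N × u × a. At equal N, with m for mutant and p for parent:

Rm / Rp = (um / up) × (am / ap).

The coefficient should be 1 − am / ap, so the proposed calculation silently assumes equal uptake. Deletion can change uptake, especially after serum opsonization. Doubling u while halving a leaves R untouched.

It follows that u must be measured. Run both strains with and without opsonization, plate the inocula, and compare growth in the infection medium. Centrifuge briefly, allow roughly 30 minutes for ingestion, and treat for roughly an hour with antibiotics verified against both strains. Wash, lyse gently, and count colony-forming units (CFU):

Percent uptake = 100 × intracellular CFU / inoculum CFU.

Rapid killing makes this an underestimate, so check it by staining before and after permeabilization with different colors. Ingested bacteria take only the second.

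Load also changes over time. Maintain parallel wells in antibiotics and later measure IL-1β and CFU from each:

Percent survival = 100 × later CFU / initial intracellular CFU.

Now relax the simple case to R = E + f(L), where E is release triggered from outside and f is an unknown function of intracellular load L. Opsonization can alter signaling and even suppress release, and f may curve, so R / CFU need not estimate a. Instead, test dependence on uptake with and without cytochalasin D for both strains under both serum conditions, verifying the block by plating or staining. Unchanged release means uptake should not be invoked. Reduced release, together with excess internal mutant, suggests masking.

Finally, titrate the inocula to equal L and calculate 1 − Rm / Rp there. That coefficient applies to the load and conditions tested, and redundancy could still make it zero. Until then, it remains undetermined.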